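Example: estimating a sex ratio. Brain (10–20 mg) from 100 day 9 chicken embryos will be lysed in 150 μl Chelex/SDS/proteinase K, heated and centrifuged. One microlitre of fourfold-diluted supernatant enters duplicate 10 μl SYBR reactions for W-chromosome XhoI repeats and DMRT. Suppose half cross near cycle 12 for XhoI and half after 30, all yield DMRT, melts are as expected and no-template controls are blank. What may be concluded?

If these calls were wrong despite good controls, the first place to look would be the unquantified DNA input. However, a gap of 18 cycles represents roughly a 260,000-fold difference in template, while your twofold range of tissue mass accounts for about one cycle. Even very uneven lysis would add only a few more. A female sample dilute or inhibited enough to cross after 30 should also lose DMRT, which has far fewer copies than the XhoI repeat.

The other step that no-template controls cannot see is dissection, where female tissue could carry over into a male sample. Traces could explain the late XhoI signal, as could weak amplification of related sequences. To bring a male to cycle 12, though, the contaminant would have to make up a substantial share of the sample. Lesser carryover would give intermediate values, which you don't have.

You can conclude that the early group is W-bearing and female, and the late, DMRT-positive group is male. That gives about 50 of each, or 50% female with a 95% confidence interval of roughly 40–60%, consistent with a 1:1 ratio among embryos at day 9.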